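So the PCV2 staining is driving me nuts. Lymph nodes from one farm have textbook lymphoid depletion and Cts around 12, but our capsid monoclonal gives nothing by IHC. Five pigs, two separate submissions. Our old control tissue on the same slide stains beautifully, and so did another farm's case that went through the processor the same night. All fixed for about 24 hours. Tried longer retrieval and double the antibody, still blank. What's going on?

Most likely this farm's virus has a capsid variant that your monoclonal doesn't recognize. A single amino acid change can abolish binding, and some monoclonals distinguish between PCV2a, 2b and 2d. With those lesions and Cts around 12, antigen should be abundant, and your controls largely clear the reagents and processing. I'd stop adjusting retrieval and concentration.

The quickest test is to stain serial sections with a polyclonal anti-PCV2 antibody, or failing that a monoclonal against a different epitope. Start with the supplier's retrieval and dilution, and include your old control, the other farm's case and a negative node. Cytoplasmic staining in macrophages within the depleted follicles would confirm the diagnosis and put the blame on your clone.

Meanwhile, sequence ORF2 from the existing DNA extracts and compare the translated capsid with those from cases that stain. Look at individual residues as well as genotype, since escape can occur within a genotype. Ask the supplier which strain the clone was raised against and whether its epitope is mapped.

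If the polyclonal is blank too, send the blocks for PCV2 in situ hybridization, which doesn't depend on the epitope. A positive result would raise the less likely possibility of antigen damage before the tissue reached you, so ask whether that practice uses 10% neutral buffered formalin. If hybridization is negative despite a working control probe, run PCR on curls from the same blocks, to check that the tissue you're staining really carries that viral load.

For now, I'd report the findings as strongly consistent with PCV2 systemic disease, with tissue confirmation pending, so the farm's vet can get on with reviewing vaccination. If escape is confirmed, move routine staining to the polyclonal or a two-clone cocktail, and revisit any earlier cases with low Cts and negative IHC.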